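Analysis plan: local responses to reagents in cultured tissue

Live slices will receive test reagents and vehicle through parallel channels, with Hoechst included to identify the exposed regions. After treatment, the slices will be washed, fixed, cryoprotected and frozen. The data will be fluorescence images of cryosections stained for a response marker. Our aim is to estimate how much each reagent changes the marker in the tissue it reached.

A Hoechst pattern laid down in live tissue can persist through fixation and sectioning, then spread to all nuclei when the section meets liquid. Regions drawn from a mounted section may thus be too wide or unrecognizable, whether or not DAPI is used. All delivery positions will therefore come from dry images.

Preparation. We will photograph the dye in intact slices where possible and collect serial sections at right angles to the channels. Frozen slides will warm in a closed container over desiccant and then air-dry in the dark.

Delivery map. Whole sections will be imaged for dye and outline without buffer, mountant or coverslip. No slide will enter staining until its bands and labeled delivery surface are confirmed and checked against the channel spacing and slice photograph. Images taken in buffer will not qualify. A slide wetted prematurely will take its map from an adjacent dry section.

Staining and registration. The mapped section, or a neighbor when necessary, will be immunostained, with nuclear counterstaining permitted. Registration will use edges, holes and other structural landmarks, with the response channel hidden. Its error must be much smaller than the measurement strip width.

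Outcome. Lane centers will be set on the dry image and transferred to the stained image. Within strips of identical width and depth, we will divide marker-positive area by tissue area and compare treated lanes with vehicle lanes.

Spacing. Tissue between channels will not be presumed unexposed, since dye can travel half a millimeter or more over a couple of days. We will choose the spacing after measuring how far the response extends from an isolated lane at the highest dose.

Verification. Evidence for redistribution on wetting is qualitative and comes from tumor slices, with neither speed nor mechanism established. We will image one spare section before and after hydration to assess our own tissue.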